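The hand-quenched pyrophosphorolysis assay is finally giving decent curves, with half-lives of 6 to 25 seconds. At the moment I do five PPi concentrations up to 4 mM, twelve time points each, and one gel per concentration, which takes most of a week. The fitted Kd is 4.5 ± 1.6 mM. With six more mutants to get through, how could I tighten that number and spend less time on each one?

Spread the concentrations wider and take fewer time points. Your highest PPi is below the fitted Kd, so the data barely show saturation, and Kd and the maximum rate trade off against each other. More points on the existing curves won't help much.

I'd use about 0.5, 1.5, 4, 8 and 12 mM, with six time points each, placed at roughly 0.5, 1, 2, 3 and 5 half-lives plus a shared zero. Before committing, refit your existing data using only six points per curve to see how little precision you lose. Spend any spare effort on an independent repeat of the top two concentrations.

Those two exceed magnesium pyrophosphate's solubility of roughly 5 mM, but precipitation takes around 30 seconds and your reactions should finish in about 20. Put PPi with the enzyme and DNA, and start with Mg at 12.5 mM final throughout. Time the clouding in a mock reaction, since it varies with buffer and temperature, and recheck 4 mM under the new conditions. Rates can stay hyperbolic even with PPi close to total Mg, so don't correct them for chelation. If early rates fall at the top, try more Mg. If late points stall, suspect precipitation.

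Your numbers predict a half-life near four seconds at 12 mM, which is marginal by hand. A metronome and tubes preloaded with quench will help, but use quench flow for the top concentrations if you can. Otherwise, lower the temperature for the whole comparison, including the reference enzyme, and check that the reaction still beats precipitation.

The new design needs about 26 lanes per mutant, so it fits on one wide gel or two run together. Do all the reactions in one session, freeze the quenched samples, and fit the curves globally with a shared Kd and maximum rate. A quick pilot of all six mutants at 4 mM, with three times each, will set their sampling windows. One to two days per mutant is then realistic.

If a mutant is too slow to fit several half-lives before clouding, stop near 4 mM and compare the maximum rate divided by Kd instead. That initial slope is much better determined, needs only about three low concentrations, and may be all you need to rank the mutants.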